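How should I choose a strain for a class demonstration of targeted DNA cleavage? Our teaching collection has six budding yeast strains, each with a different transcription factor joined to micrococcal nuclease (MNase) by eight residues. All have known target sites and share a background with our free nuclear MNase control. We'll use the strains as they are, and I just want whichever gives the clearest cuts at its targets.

Best answer: People usually fret about MNase favouring open chromatin, but you have a matched control for that background.

More interesting is that a cut requires both binding and a nuclease that can get to the DNA. A signal with a second requirement misses cases that meet only the first. Indeed, going from about 33 linker residues to eight can abolish cutting, probably through insufficient reach, and needn't sharpen it. In a binding survey, that could make you reject a real binder.

But you are choosing among fixed strains for cutting itself. One that binds perfectly and cannot cut is useless for your demonstration, so rejecting it is correct.

Do an ordinary comparison, leaving the linkers alone. Permeabilise the cells, add calcium, stop at about 30 seconds and sequence the fragments. Normalise against the control, rank the strains by enrichment at known sites over random regions, and take the best.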